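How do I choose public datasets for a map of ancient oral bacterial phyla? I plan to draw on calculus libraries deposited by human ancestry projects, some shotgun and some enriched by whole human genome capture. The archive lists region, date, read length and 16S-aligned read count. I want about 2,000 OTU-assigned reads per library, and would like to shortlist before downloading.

Best answer. You'll be selecting on a proxy across differently prepared samples. A single cutoff works only if the proxy converts to usable data at the same rate in each group, and preparation can change that rate.

Your proxy is the 16S count. A cutoff suited to shotgun data will admit captured libraries that later fall short, leaving holes in your map.

In calculus, this capture can cut OTU assignment roughly in half, even though the 16S proportion is undiminished and human content is below 1%. Why is unknown. Phylum profiles stay similar, so those libraries are worth keeping.

If your shotgun assignment rate is 40%, shortlist at 5,000 16S reads for shotgun libraries and 10,000 for captured ones. Treat that factor as provisional, since capture protocols differ. After downloading, deduplicate, run everything through one pipeline, and base final inclusion and rarefaction on assigned counts.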